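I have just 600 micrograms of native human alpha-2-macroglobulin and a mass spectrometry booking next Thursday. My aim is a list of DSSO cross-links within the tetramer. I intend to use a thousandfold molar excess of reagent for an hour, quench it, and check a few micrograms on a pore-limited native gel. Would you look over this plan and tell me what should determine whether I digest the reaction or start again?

Put the quenched reaction through a size-exclusion column before you consider starting again. Reserve some protein for a solvent-only control, and run both on Sephacryl S-300 HR at the same concentration.

Expect dimers on your gel. DSSO-treated native alpha-2-macroglobulin partly separates there despite being mostly tetrameric in solution, so trusting that lane could cost you a good sample. We cannot yet say whether electrophoresis creates the dimers or some are already free.

If both samples elute as tetramers and the yield covers Thursday's run, trim off any shoulders and digest the treated peak.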